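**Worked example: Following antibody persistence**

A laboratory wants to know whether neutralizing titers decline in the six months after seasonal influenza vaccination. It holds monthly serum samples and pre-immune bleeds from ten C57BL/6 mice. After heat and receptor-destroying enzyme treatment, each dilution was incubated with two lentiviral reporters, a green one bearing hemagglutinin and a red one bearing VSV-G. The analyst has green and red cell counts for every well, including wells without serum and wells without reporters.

An internal standard is useful as long as the serum leaves it alone, so the analyst first considers where the serum came from. Ferret serum can suppress VSV-G entry even after the treatments described, and the RD114-derived envelope RdPro is the better starting point for that species. These bleeds were taken from mice. VSV-G is therefore a sensible standard, and the conventional calculation applies.

First subtract the counts in reporter-free wells from each color. Let G and R be the corrected green and red counts in a test well, and let G₀ and R₀ be the corresponding means without serum. Then:

Percent infectivity = 100 × (G / G₀) / (R / R₀)

Ordinary quality control confirms that red counts are level across the dilution series and that pre-immune bleeds leave green counts intact. The analyst then fits infectivity against log dilution and takes the reciprocal dilution at 50% as the titer. Plotting log titer against month for each animal shows whether the response wanes. No replacement envelope or repeat assay is needed.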